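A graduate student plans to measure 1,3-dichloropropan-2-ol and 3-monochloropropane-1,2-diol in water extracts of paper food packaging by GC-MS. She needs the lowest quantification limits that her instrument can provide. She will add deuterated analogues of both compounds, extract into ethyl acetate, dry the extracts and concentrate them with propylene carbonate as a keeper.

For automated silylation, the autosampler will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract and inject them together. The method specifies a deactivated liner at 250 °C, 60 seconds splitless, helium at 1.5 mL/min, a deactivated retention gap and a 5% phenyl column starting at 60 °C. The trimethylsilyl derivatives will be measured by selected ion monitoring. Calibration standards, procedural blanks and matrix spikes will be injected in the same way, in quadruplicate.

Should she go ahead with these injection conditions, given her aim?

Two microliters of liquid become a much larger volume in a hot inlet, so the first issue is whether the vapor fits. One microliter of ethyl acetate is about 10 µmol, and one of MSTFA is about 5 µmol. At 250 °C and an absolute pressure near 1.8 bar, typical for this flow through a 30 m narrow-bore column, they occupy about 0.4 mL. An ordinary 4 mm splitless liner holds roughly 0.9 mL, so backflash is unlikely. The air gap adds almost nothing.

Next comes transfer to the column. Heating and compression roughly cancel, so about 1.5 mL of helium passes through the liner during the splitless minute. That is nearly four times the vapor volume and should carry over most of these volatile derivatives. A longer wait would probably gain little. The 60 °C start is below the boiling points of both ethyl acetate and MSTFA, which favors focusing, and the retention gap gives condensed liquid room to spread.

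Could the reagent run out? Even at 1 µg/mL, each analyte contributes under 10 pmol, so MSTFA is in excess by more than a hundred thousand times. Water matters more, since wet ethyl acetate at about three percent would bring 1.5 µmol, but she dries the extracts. An excess only helps while reagent and analyte remain together, though, so how long does that last? MSTFA boils near 130 °C. At 250 °C it evaporates almost at once, its concentration falls more than a hundredfold, and the same flow that gives efficient transfer sweeps it out. Heat speeds the chemistry, but there is a real risk that much of each alcohol leaves unreacted. The deuterated analogues would suffer equally, so calibration could look excellent while the quantification limits were needlessly high.

She should therefore try a much cooler inlet, around 100 °C, where the reagent can linger as a liquid, before committing to the method. Laboratories report mixed results on this, and excessive cooling will impair transfer, so she should compare replicate injections at 70, 100, 130, 180 and 250 °C. The deciding measure is the absolute area of each derivative, with acceptable scatter, because internal standard ratios cancel changes in yield. If a cool setting wins, a blank after her highest standard will show whether it causes carryover.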